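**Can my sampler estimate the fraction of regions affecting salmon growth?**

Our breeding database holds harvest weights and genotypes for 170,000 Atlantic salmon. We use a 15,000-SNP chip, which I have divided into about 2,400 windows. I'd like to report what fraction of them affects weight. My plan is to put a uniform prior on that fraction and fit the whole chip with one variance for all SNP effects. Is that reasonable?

**Best answer**

Where causal loci sit is independent of how densely you genotype. That is why, when SNPs far exceed records and the fraction risks climbing towards one, you can estimate it on an evenly thinned set and freeze it for the full run.

You have over ten fish per SNP, however, so that detour is unnecessary. Go ahead with the whole chip and your shared variance. Each iteration, draw the fraction from Beta(1 + included windows, 1 + excluded windows). Check mixing from different starts, then report its mean and credible interval.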